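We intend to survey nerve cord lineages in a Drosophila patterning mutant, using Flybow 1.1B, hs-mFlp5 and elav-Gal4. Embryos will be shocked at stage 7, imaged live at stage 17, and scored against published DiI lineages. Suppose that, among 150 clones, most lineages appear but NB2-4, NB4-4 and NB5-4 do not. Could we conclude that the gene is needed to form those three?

You would be reading absence from a label as absence from the animal, with a reference made by another method. That fails whenever the label has blind spots of its own. A brief induction can create them by coming before some cells are ready, and the gaps will be reproducible enough to resemble a phenotype.

All three of your candidates delaminate late, and a stage 7 shock undersamples them in normal embryos too. You could end up crediting the gene with an effect of your timetable, so that result would not support the claim.

As far as the clones reveal, Flybow recombines after delamination, frequently after the neuroblast's first division. Run separate cohorts at stages 5–8 and stage 11, about 2.5–3.5 and 6–7 hours after laying at 25°C, for both mutants and controls. If the three appear regularly in late-shocked controls but not in matching mutants, you have a case to confirm with neuroblast markers. Use those controls for scoring individual cells as well, since normal Flybow clones often lack first-born neurons that DiI shows.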